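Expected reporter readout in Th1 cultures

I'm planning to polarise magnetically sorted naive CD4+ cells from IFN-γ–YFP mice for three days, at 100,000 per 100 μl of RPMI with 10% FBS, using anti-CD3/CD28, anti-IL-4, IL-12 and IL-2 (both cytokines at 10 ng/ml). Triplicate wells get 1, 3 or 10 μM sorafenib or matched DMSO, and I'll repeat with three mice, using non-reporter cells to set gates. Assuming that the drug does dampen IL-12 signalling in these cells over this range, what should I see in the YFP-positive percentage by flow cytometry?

Let's imagine that we get a tidy fall in YFP, with good DMSO wells and clean gates, and it later proves misleading. Working backwards, what could those controls have missed? Neither tells us whether the drug-treated cells were healthy. Dying cells lose YFP and could be counted as undifferentiated.

How much death would that take? To halve the positive percentage, corpses would have to make up about half our gated events, or the drug would have to kill Th1 cells preferentially. Sorafenib is heavily protein-bound, so in 10% FBS the free concentration is well below nominal. Death on that scale is unlikely at 1 or 3 μM, although some toxicity at 10 μM is credible. Since we are measuring a percentage, a scatter gate and viability dye remove most of this problem.

We might also wonder whether stable YFP hides a real decrease. That would matter if we treated established Th1 cells, but naive cells start essentially negative, so drug present from the outset acts before the reporter accumulates. TCR stimulation will induce some IFN-γ without IL-12, which sets a floor but should leave ample room for a fall.

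So we should see the YFP-positive percentage decline with dose relative to DMSO, probably slightly at 1 μM, more clearly at 3 μM and most at 10 μM, without reaching zero. We should read it among live CD4+ cells and record live counts, giving the top dose less weight if survival or expansion collapses there.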